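Finding few tiny microbes on a seawater filter, a hasty reader concludes that the sea holds few. In fact, the smallest cells can pass through even a sterilising membrane, so the catch understates their share. Any collection method can make something look scarce merely by being poor at retaining it.

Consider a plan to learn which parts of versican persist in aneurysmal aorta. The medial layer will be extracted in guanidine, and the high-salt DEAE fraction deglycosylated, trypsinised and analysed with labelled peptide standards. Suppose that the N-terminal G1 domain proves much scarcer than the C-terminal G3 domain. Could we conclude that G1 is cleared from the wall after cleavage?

The resin retains by glycosaminoglycan charge as the membrane retains by size. Severed G1, lacking those chains, escapes collection like the smallest cells. It could be plentiful in the wall and still be scarce in this fraction, so we would be crediting the tissue with a removal performed by the column.

In aneurysmal aorta, fractionation itself lowers versican and aggrecan G1 signals below those of the extract, while G3 tends to rise. Neither the roughly threefold overall proteoglycan gain nor a steady whole-protein value shows that domains were recovered evenly. Before proposing clearance, measure both domains in unfractionated extract. Then immunoblot for the cleaved G1 fragment versikine, which should favour the extract and the early, 250–600 mM salt peak.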